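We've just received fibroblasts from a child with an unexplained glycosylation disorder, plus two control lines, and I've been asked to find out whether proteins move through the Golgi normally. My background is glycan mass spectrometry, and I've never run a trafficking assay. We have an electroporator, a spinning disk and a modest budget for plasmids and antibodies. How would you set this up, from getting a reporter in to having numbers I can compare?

I'd use RUSH, which holds a reporter in the ER until you add biotin.

1. Get Str-KDEL_SBP-EGFP-GPI from Addgene, plus GM130 and GFP antibodies.
2. Electroporate about 500,000 cells with 2 to 5 µg endotoxin-free DNA, optimising on a control line. Match passage and confluence.
3. Plate on glass for 24 to 48 hours in DMEM, which lacks biotin. If serum biotin causes leakage, add avidin and wash it out before release.
4. Add 40 µM biotin at 37°C and collect short z-stacks every two minutes for two hours, choosing modest expressers.
5. Plot background-subtracted Golgi fluorescence as a fraction of the cell total. Extract time to peak and exit half-time.
6. Confirm delivery by surface GFP staining at 0, 30, 60 and 120 minutes, then permeabilise and stain GM130 to assess Golgi shape.

Aim for 20 cells per line on each of three days, treating days as replicates. A convincing defect should differ from both controls.

If electroporation fails, use lentivirus. Also compare Golgi collapse over 30 minutes in 5 µg/ml brefeldin A, staining for giantin. This needs no transfection and detects the retrograde delay typical of COG defects, which RUSH can miss.

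Your glycan data can help first: a type II transferrin pattern supports a Golgi problem, whereas type I points towards precursor synthesis or transfer.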